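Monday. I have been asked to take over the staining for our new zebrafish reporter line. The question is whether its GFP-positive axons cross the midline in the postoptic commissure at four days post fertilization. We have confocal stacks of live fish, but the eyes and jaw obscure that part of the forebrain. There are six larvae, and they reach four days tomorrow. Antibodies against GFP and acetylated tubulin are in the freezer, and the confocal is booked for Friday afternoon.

The brains have to come out, and normally I would fix in paraformaldehyde and dissect by hand. Is there any reason to do otherwise? I need to settle that before fixing.

Dissection becomes a problem with large batches, since at about five minutes each, a hundred brains fill a working day. For that sort of job I would fix in 2% trichloroacetic acid, digest briefly with collagenase and swirl the larvae apart. But I have six, which is about half an hour with forceps. Just piloting the digestion would take longer and could use up all my fish. I will dissect as usual.

1. On Tuesday, I will anesthetize the larvae and fix them in 4% paraformaldehyde in PBS overnight at 4°C.
2. On Wednesday, I will wash them several times in PBS and pin each one on a silicone-coated dish. Using fine forceps and a tungsten needle, I will remove the eyes, jaw, gills and overlying skin. The commissure lies near the optic chiasm, so I must cut the optic nerves without pulling on them.
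3. I will permeabilize the brains by our normal procedure, then block for an hour in PBS containing Triton X-100, 5% normal goat serum and 2% bovine serum albumin.
4. Both primary antibodies will go on that night at 4°C, at our usual dilutions.
5. On Thursday, I will wash thoroughly and leave the brains in fluorescent secondaries overnight at 4°C in the dark.
6. On Friday morning, I will wash again and mount them ventral side up, with a spacer under the coverslip.

At the microscope, I will check the tubulin channel first to make sure I have not torn the commissure. Then I can follow the GFP-positive axons through each stack and record whether they cross.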